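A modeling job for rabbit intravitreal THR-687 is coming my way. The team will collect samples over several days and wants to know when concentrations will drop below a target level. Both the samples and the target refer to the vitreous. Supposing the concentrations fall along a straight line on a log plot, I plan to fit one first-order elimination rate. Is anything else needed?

I remember that this drug's plasma peak comes at roughly 12–24 hours in rabbits, against two from a direct-transfer model. For a plasma prediction I would check the timing, which varies between labs and drugs, and fit a transit compartment for a delay.

Here, though, I am measuring and predicting the vitreous itself. Its decay equation is identical however long drug takes to reach blood afterward. I'll fit C = C0·exp(−k1·t) as planned and report the crossing time as ln(C0/target)/k1.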